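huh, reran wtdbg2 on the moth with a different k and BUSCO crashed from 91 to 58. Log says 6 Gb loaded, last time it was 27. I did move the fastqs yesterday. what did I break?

Most likely wtdbg2 is only seeing some of your FASTQs since the move. It loaded less than a quarter of the data, which is enough to explain the BUSCO crash, and changing k doesn't change how much gets loaded.

Compare the input files in the two logs, then run `seqkit stats` on exactly the paths you gave the new run. If files are missing, fix the glob, file list or stale symlinks, and look for reads left behind or now in subfolders. If they're all there but the total is short, a copy was probably interrupted. Run `gzip -t` on any compressed files and restore the damaged ones from the originals or your sequencing provider. Don't clear out the old location yet.

If seqkit still finds 27 Gb or more, the reads are fine and something else changed in the command. Check for a higher `-L`, which discards shorter reads and can change with the preset, or a smaller `-g` or `-X`, which together cap how much data is kept.

Then rerun with a fresh output prefix, and check that the log says 27 Gb before leaving it. This run tells you nothing about the new k, so only go back to the old value if BUSCO stays low with all the reads loaded.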